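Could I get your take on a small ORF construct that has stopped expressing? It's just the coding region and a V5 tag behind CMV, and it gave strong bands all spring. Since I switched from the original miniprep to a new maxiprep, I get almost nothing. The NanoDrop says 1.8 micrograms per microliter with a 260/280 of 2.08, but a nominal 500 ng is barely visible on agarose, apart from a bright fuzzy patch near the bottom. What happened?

Your maxiprep is mostly RNA, so you are transfecting far less plasmid than you think. The fuzzy patch is degraded RNA, which the NanoDrop counts along with DNA, and a ratio of 2.08 fits, since clean plasmid reads about 1.8 to 1.9. Usually the RNase A was left out of the resuspension buffer or has gone off, though overloading the prep with cells can also do it.

I'd make a new prep from a fresh colony under fresh selection. Add new RNase A to the resuspension buffer, typically 100 micrograms per milliliter, keep that buffer in the fridge, and stay within the kit's culture volume. A fresh miniprep will keep experiments going meanwhile.

To see whether this tube is worth saving, measure it with a DNA-specific dye such as Qubit, or compare a linearized aliquot with a mass ladder. If there is enough plasmid, treat with RNase A at 20 to 100 micrograms per milliliter for 30 minutes at 37 °C, then repurify on a column or by PEG precipitation. The cleanup matters because digested RNA still absorbs at 260 nm.

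Before transfecting, check that 200 ng gives a bright band with no low patch and that a diagnostic digest looks right. Include any remaining original miniprep as your positive control.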